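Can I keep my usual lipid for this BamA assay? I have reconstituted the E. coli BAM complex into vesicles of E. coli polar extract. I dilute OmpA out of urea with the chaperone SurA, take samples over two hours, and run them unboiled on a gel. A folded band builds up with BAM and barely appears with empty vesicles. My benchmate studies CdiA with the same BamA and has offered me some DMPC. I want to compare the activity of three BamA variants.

**Best answer:** Yes, keep the extract.

Your benchmate needs a different lipid because CdiA appears to use BamA only as a docking site and then insert itself. A membrane that supports BamA's folding activity need not allow that. For CdiA self-cleavage, expect no detectable signal in polar extract, and start with DMPC, the best of the saturated C10 to C14 phosphatidylcholines.

Your substrate is OmpA, a barrel whose folding BAM catalyses. That is the very activity the extract is known to support, and your folded band shows that it does so in your hands. The extract also discourages unassisted folding, which helps you see differences between variants. Thin phosphatidylcholine bilayers could let more OmpA fold by itself.

Reconstitute all three variants and wild type with one batch of extract, and match the amount of BAM in each reaction. At each time, calculate folded/(folded + unfolded). Include empty vesicles, and boil a duplicate sample to confirm that the shifted band is heat-sensitive. Then compare the initial rates across independent reconstitutions.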